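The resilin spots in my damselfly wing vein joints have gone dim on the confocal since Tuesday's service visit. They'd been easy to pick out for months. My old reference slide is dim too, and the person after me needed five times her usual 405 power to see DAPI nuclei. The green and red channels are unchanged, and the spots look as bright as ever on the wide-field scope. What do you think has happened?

Most likely the service left the 405 nm laser misaligned or poorly coupled into its fibre. Two other dim samples and normal wide-field fluorescence clear your specimens.

1. Reload an old image's settings, checking the dichroic and blue detection band in case they were reset.
2. Open the pinhole fully. If brightness returns to normal for that opening, suspect pinhole or 405 collimator alignment.
3. Have the facility measure 405 power at the objective against earlier records. Low power means a coupling, attenuator or laser fault, while normal power points to detection.

Send the engineer these results with before and after reference images, and request a return visit. Meanwhile, use the wide-field scope, and don't compare confocal intensities taken since Tuesday with older ones.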